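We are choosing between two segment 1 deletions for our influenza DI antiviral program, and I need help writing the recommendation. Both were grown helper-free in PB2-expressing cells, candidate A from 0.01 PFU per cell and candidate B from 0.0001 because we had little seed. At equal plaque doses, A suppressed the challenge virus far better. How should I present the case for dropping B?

Regrow both candidates at the same multiplicity, starting near 0.01, before dropping either. Your cells supply PB2, so particles without the DI segment can still form plaques, and B's tiny inoculum probably favored their spread. That alone could weaken suppression over tenfold at an unchanged titer.

Check B's seed and all harvests by replicate RT-qPCR, dividing deletion-junction copies by the mean of segments 5 and 8. A low ratio suggests depletion, though it cannot prove it. Then compare the new lots in non-complementing cells at a challenge multiplicity of 0.01, and base your recommendation on that.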